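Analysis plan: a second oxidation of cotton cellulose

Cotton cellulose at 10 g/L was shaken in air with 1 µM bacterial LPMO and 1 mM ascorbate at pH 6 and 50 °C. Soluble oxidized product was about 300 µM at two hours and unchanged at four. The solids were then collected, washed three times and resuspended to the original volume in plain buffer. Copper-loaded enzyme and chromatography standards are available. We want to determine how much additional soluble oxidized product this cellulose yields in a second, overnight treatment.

Supply both 1 µM fresh LPMO and 1 mM freshly prepared ascorbate, just as for a new reaction.

Repeating the ascorbate dose can be counterproductive when enzyme is added to a stalled reaction in its original liquid. There, reductant may have outlasted the enzyme, and a surplus can lower the yield, probably through peroxide damage. These solids, however, were washed and placed in plain buffer. Any leftover ascorbate went out with the washes, so the second treatment needs a full dose and there is no reason to test for a reserve.

The work will proceed as follows.

1. Mix the suspension thoroughly and filter a small sample. This provides the baseline for any soluble product carried through washing.

2. Dispense three equal portions into tubes with ample headspace, keeping the stock stirred so that each receives the same amount of solid.

3. Bring the tubes to 50 °C. Add the copper-loaded enzyme from a stock freed of excess copper, then start the reaction with ascorbate. Record the added volumes.

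4. Shake in air at pH 6 for about 20 hours, using the same speed as in the first treatment and limiting evaporation.

5. Filter off the cellulose. Digest these filtrates and the baseline sample with an endoglucanase, then quantify oxidized dimers and trimers chromatographically against the standards.

6. Sum the two products and correct for dilution during digestion. For each tube, calculate the additional amount as final concentration times final volume, minus baseline concentration times the volume dispensed.

7. Divide by the mass of starting cellulose represented in the tube, and report the mean and spread alongside the first-treatment yield in the same units.

The result will be labeled as soluble oxidized product, since oxidized sites remaining on the cotton are not counted. Any loss of solids during washing will be reported with it.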